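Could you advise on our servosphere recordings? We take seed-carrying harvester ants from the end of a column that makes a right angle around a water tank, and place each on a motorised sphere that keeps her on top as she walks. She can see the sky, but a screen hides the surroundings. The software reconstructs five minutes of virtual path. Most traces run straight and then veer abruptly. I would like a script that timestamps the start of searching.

Have the script test what follows the veer before assigning that timestamp. Your column has a corner, and an ant can switch to the next leg's direction without trail odour or familiar scenery. Stopping at the veer could put search one segment too early.

Convert the sphere's coordinates to compass directions, and superimpose the surveyed column with the capture point at the origin. Cut traces wherever direction changes by over 60° and holds for at least 20 cm, measuring each piece from its own start.

Pool the second pieces across ants and compute Rayleigh's Z = nr², with n ants and mean resultant length r. If they cluster, check the mean's 95% confidence interval against both legs and the directions to the virtual corner, nest and origin. Agreement with the nestward leg supports retracing, even if the veer came only halfway to the corner. Repeat for later pieces, and timestamp search where headings scatter.

This behaviour is known from one species walking freely, so check a few ground releases against the sphere.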